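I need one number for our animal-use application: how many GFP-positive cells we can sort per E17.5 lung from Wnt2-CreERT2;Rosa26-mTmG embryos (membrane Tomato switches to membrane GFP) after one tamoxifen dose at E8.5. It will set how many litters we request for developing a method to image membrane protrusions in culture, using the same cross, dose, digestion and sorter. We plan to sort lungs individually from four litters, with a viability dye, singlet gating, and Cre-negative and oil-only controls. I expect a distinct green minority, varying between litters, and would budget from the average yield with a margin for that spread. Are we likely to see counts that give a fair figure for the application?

The figure needed is an operational yield, so the main test is whether the pilot loses or miscounts cells differently from the later work. A single E8.5 dose will label only some Wnt2-expressing progenitors, and digestion and sorting will lose some of their descendants, perhaps especially those with long processes. That would bias an estimate of lineage size, but the same cross, dose, digestion and sorter will supply the cultures, so these losses belong in the number.

Could the green cells be hard to distinguish? Tomato protein persists after recombination, but nine days of growth and turnover should largely clear it. Cre-negative lungs define autofluorescence and Tomato spillover, while oil-only controls reveal recombination without tamoxifen. Green membrane fragments could stick to unlabelled cells, though these should remain strongly red and only weakly green, apart from the cells making their own GFP. Singlet and viability gates deal with most aggregates and dead cells.

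Variation is a more substantial consideration. Embryos differ in stage at dosing, and labelling a small progenitor pool can produce large differences after expansion. Littermates also share one tamoxifen exposure, so there are effectively four independent tests of dosing. That gives only a rough variance, but sorting lungs individually shows the spread within and between litters, and the proposed margin addresses it. An application needs a defensible estimate, and even a low yield would provide one.

Converting cells per lung into litters also depends on how many embryos carry Cre and survive tamoxifen. Those numbers will come from the same pilot pregnancies under the intended conditions. Not every sorted cell will attach and be suitable for imaging, but that affects how many cells the method requires and leaves the measurement of supply intact.

None of these concerns undermines the design. I would expect a distinguishable green minority with appreciable variation between litters, and counts that give a fair planning figure, although their size remains to be measured. Go ahead with the four litters and budget from the average with the margin you propose.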